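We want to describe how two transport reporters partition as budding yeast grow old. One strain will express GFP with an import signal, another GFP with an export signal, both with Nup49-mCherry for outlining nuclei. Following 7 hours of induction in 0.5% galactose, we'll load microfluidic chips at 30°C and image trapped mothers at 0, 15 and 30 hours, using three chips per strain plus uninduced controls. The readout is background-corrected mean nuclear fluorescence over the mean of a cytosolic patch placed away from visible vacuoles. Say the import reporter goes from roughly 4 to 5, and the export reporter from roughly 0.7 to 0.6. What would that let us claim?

You could claim that both reporters become more sharply partitioned as mothers age, with the import reporter about 25% more enriched in the nucleus and the export reporter's ratio about 14% lower, assuming the shifts hold across your three chips.

Small, dark vacuoles slipping into the cytosolic patch of old cells were my first thought, since they would lower the denominator. A drop of 20% would be enough to turn 4 into 5. But both strains age under the same conditions and are measured alike, so that same dimming would lift the export ratio from 0.7 to nearly 0.9. Yours falls to 0.6. Hidden vacuoles push both ratios upward and cannot produce these opposing shifts, so they don't explain the pattern.

Report it as stronger nuclear accumulation of the import reporter and stronger nuclear exclusion of the export reporter in mothers followed for 30 hours, showing the values for each chip. These ratios describe the steady-state balance between active transport and passive leak, which is the partitioning you set out to measure.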